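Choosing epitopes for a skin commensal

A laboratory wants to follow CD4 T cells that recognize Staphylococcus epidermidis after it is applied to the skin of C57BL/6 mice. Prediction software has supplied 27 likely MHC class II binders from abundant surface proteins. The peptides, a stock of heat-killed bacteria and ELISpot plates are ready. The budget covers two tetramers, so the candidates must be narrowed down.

Immunize with the peptides, and put the bacteria in the recall wells. Immunizing with bacteria probably spreads the response over so many epitopes that useful ones stay near background. Peptide priming expands the rare cells, which can then reveal whether their epitope is processed from bacteria.

Inject pools of nine subcutaneously, using 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. Give controls adjuvant alone. On day 12, plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well. Recall separately with subpools of three peptides (25 µg/mL), titrated killed bacteria, no antigen, irrelevant peptide and ConA. Develop for IFN-γ after about 46 hours.

Subtract no-antigen counts, and require both peptide and bacterial responses to exceed those of controls. Peptide recall alone proves only immunogenicity. Because bacterial recall cannot distinguish pool members, prime new mice with promising subpools or single peptides.

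Evidence for this design comes from one species in one mouse strain. Verify both tetramers by staining enriched cells from colonized and sham-treated mice.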